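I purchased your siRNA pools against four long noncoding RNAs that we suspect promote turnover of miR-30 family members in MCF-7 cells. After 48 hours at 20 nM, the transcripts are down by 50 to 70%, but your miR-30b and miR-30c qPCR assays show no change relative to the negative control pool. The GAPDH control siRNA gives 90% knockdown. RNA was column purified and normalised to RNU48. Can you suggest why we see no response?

The likeliest technical explanation is that knockdown is too partial and brief. One trigger RNA can destroy many miRNA molecules, so the remaining 30 to 50% may suffice.

Try retransfecting at 48 hours and harvesting at 96 to 120 hours, aiming for over 80% knockdown. Your GAPDH result shows good delivery, so if knockdown stalls, switch to gapmers or CRISPRi, which suit nuclear transcripts better. Combining the pools would test redundancy. Normalise to two or three stable miRNAs too, as the change may be small.

These RNAs may also simply not control miR-30. The quickest check is a parallel ZSWIM8 knockdown, with miR-7 as a likely positive control. If miR-30 rises without its passenger strands, keep pursuing triggers. If only miR-7 rises, target-directed decay of miR-30 is unlikely here.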